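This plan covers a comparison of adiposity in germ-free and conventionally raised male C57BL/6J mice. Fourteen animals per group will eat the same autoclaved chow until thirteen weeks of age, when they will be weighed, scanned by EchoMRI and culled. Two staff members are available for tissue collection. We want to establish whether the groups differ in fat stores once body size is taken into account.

A germ-free caecum weighs about 3 g, in an animal carrying only 2–4 g of fat. Its contents appear to be scored sometimes as water and sometimes as fat, so even absolute scanned fat is unreliable across these groups. Dissected depot mass is therefore the primary outcome.

After the live scan and cull, the first staff member will record body mass, take out the full caecum and weigh it. The second, masked to colonisation status and caecal size, will isolate and weigh interscapular brown, inguinal white and visceral white fat within set anatomical limits.

The model for each depot will be:

depot mass (g) = intercept + group effect + slope × live lean mass

Lean mass remains usable because the caecum affects it fairly evenly across groups. Total body mass is excluded, being about one-tenth caecum in germ-free animals.

We will not try to rescue the fat readings. Deducting caecal mass corrects only body weight, while post-removal scans can overstate fat in conventional mice. Scanned fat will appear only in a diagnostic plot against summed depots, by group.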